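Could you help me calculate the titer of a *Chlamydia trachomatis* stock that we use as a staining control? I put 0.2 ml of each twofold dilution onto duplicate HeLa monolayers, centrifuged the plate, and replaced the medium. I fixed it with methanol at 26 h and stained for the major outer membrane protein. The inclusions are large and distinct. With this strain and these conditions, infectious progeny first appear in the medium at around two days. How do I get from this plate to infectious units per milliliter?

You can use the standard inclusion count on the plate you have.

Counts of this kind become misleading when bacteria leave their vacuoles before fixation. For example, *Anaplasma phagocytophilum* starts exiting RF/6A cells at about 18 h, which removes original vacuoles and seeds new ones. Reading that assay at 24 to 26 h calls for chloramphenicol at 16 h to hold the bacteria in place. Your progeny emerge at around two days, however, and you fixed at 26 h. Your inclusions belong to the first round of infection, so there was no release to block.

1. Check uninfected wells for background staining, and confirm that the infected monolayers are intact.
2. Choose dilutions in which inclusions are well separated and only a small minority of cells are infected. This matters because *C. trachomatis* inclusions within one cell can fuse.
3. Count stained inclusions in at least four fields per well, choosing positions in advance. Add fields if inclusions are sparse, and use a consistent rule for those touching an edge.
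4. Average the fields within each well, and then average the duplicates.
5. Obtain the well's growth area from the manufacturer and measure the field area with a stage micrometer or calibrated image. Express both in the same units.
6. Calculate inclusion-forming units/ml as mean inclusions per field × (well area ÷ field area) × fold dilution ÷ 0.2 ml. For a 1:64 dilution, enter 64.
7. Confirm that counts roughly halve from each dilution to the next, and average the titers from the range where they do.

Report that value together with the cell line, the centrifugation conditions, and the fixation time, so that later batches can be measured in the same way. It needs no adjustment for lost inclusions.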